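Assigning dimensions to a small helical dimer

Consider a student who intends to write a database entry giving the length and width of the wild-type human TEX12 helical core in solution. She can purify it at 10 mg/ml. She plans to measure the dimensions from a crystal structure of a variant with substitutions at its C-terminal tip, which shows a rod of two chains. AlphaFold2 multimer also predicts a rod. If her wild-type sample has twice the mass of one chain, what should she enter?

The crystal and the mass come from different sequences. In the TEX12 core this matters greatly, because the mutant that crystallises as a dimer is an extended tetramer in solution, while the wild type is a compact dimer. Both the crystal rod and the predicted rod exaggerate the wild-type length, by as much as a factor of two. The student should proceed as follows, giving most of her effort to the shape measurement.

1. Compare the constructs. Run each by size-exclusion chromatography with multi-angle light scattering at about 1 and 10 mg/ml. Different chain counts at either concentration rule out borrowing the variant's overall fold. Equal counts would still leave shape undecided.

2. Collect small-angle X-ray scattering from the wild type as it leaves a size-exclusion column. A Superdex 200 Increase 10/300 at 0.5 ml/min, loaded above 5 mg/ml, is suitable. One species must dominate. A complex that dissociates may need about 30 mg/ml, solubility permitting.

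3. Find the length. Calculate P(r), the distribution of distances within the particle, and read off its maximum dimension.

4. Find the thickness. With intensity I and scattering vector magnitude q, plot ln[qI(q)] against q² and fit the linear region. The cross-sectional radius is Rc = √(−2 × slope). Empirically, a pair of helices gives 8–9 Å and a bundle of four gives 10–14 Å.

5. Test the models. An extended model is acceptable only if it matches the length, Rc and entire curve. The wild-type core is too short and thick for that, so fit models whose chains double back. One way to build them is to cut an antiparallel tetramer model in half and connect neighbouring helices with five-residue loops.

A student might ask, "Does anyone actually know why the crystal and the prediction both come out long?"

The explanation is incomplete. The mutations do alter the structure, and lattice contacts may be what favours dimers in the crystal. The reason for AlphaFold's error is unknown. Hairpin chains are the most probable account of the compact form, but its dimensions are measured independently of that account. Enter the length and cross-sectional radius obtained from wild-type scattering.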